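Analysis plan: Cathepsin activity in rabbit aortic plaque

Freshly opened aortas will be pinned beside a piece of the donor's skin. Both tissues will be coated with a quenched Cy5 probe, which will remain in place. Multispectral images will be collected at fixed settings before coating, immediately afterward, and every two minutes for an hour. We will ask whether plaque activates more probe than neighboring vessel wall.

Intact probe glows and would inflate a single dye channel, so it will be fitted separately. Its reference will come from freshly coated skin, and the activated reference from plaque at peak signal, each minus its own autofluorescence. Every image will be modeled as a nonnegative sum of these two spectra, tissue and stage. The endpoint is the summed activated weight above its precoating value, per treated area. Because a spectral difference is not guaranteed, we will require that the normalized references differ more than replicates and that skin shows little activation. Otherwise, we will use one spectrum, baseline subtraction and an inhibitor control.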